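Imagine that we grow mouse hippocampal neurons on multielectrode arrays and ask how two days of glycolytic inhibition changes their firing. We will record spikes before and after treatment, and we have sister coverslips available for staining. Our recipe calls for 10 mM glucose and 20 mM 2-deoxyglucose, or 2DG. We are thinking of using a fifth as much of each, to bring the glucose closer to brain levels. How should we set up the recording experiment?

A hasty result could report quieter neurons when the array really had fewer living ones. Keeping the ratio does not keep the toxicity. In sparse mouse hippocampal cultures, 10/20 mM leaves survival at control levels, but death at 48 hours climbs as you dilute both sugars. Nobody knows why, and the evidence supports a direction rather than a threshold. Nor will testing 2 mM glucose alone reliably warn you, since it causes no clear extra death.

So begin at 10/20 mM. Because array cultures are denser, check survival on sister coverslips at your own density and in your own medium. Compare the mixture with normal medium and with 10 mM glucose plus 20 mM mannitol, which matches osmolarity. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei, across independent preparations, out to 96 hours. Then look for lower NADH/NAD+ than in the mannitol control at two hours, an indirect sign of inhibition.

Expect firing to fall even when the neurons survive. We will record only with a mixture that shows inhibition and matches both controls for survival.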